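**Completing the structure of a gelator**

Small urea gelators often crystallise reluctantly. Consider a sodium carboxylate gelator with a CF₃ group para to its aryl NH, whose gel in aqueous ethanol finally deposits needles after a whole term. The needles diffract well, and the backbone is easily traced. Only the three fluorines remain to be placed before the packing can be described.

First establish that the fluorines are still there. Prolonged standing in wet solvent can convert this kind of CF₃ into COOH, and a restrained disorder model can mask the change. Refine without the terminal atoms and view the difference density. Carboxyl shows two peaks roughly 123° apart around a flat carbon, while CF₃ shows three peaks or a ring. Then analyse the surrounding liquid and washed needles by accurate negative electrospray mass spectrometry, where conversion appears as a loss of 23.998 Da. How often this happens is unknown, so test before choosing either model.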